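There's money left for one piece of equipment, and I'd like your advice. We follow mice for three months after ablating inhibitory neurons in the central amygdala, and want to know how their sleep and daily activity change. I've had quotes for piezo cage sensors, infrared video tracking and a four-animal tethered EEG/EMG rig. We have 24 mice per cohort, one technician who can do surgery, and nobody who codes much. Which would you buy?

I'd buy the EEG/EMG rig, with a cheap synchronized infrared camera. Ablating these neurons can make mice epileptic within one to two months, probably by disinhibiting the basolateral amygdala. Piezo and video could score postictal stillness as sleep, and seizures themselves disrupt sleep. The risk is less certain for females, partial ablations or small subtypes, so record your first cohort early.

With four animals at once, each time point takes six rounds, on top of 24 implants and substantial scoring. Rotate balanced groups, allowing two days to acclimate and three to record, at baseline and then monthly. Stagger surgeries to match, or implant a subset. Ask for a trial, and check that the quote includes sleep and seizure scoring software that requires no coding.

Record cage transfers too, as they may provoke seizures. Look for spikes and large discharges followed by flattening, report seizure incidence, and analyze sleep with and without ictal and postictal periods. Remaining differences could still reflect epilepsy. Seizures can be fatal, so agree on endpoints with your vet.

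Piezo would otherwise win, giving months of total sleep, bout lengths, daily timing and relative activity without surgery. Choose it only if you can borrow EEG for seizure monitoring and to check its scoring. It needs single housing, suffers from rack vibration and can't reliably separate REM from non-REM. Video is best for distance and location, but it infers sleep from stillness and loses mice in their nests.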